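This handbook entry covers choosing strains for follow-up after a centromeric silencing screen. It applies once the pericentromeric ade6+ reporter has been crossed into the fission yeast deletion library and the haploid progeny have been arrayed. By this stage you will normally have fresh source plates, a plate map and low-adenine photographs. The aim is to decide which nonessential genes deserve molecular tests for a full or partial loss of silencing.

1. **Shortlist the two highest of four growth classes on adenine-free medium, with no colour condition or pink quota.** Colour matches growth for strong defects, but intermediate growers are about four times as likely as pink strains to carry deletions of known silencing genes.
2. **To obtain the classes, pin quadruplicates on PMG lacking only adenine.** Replicates expose pinning failures, and a parallel plate with adenine exposes sickness.
3. **Incubate for about five days at 32°C with wild type, clr4Δ and sir2Δ.** Mild defects become readable when sir2Δ pulls away from wild type.
4. **Record growth as strong, intermediate, slightly raised or wild type.** Judging against the controls keeps plates comparable.
5. **Calculate the share of known genes in each growth and colour class.** The rule has a slim evidence base and may differ between insertion sites. Lower the cutoff if known genes keep appearing.
6. **Genotype hits and missed known genes by PCR.** Some library strains retain the gene.
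7. **Look for at least twofold higher native centromeric RNA by RT-qPCR.** Reporter effects can be specific to adenine, so retest negatives with ura4+ in the same position.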